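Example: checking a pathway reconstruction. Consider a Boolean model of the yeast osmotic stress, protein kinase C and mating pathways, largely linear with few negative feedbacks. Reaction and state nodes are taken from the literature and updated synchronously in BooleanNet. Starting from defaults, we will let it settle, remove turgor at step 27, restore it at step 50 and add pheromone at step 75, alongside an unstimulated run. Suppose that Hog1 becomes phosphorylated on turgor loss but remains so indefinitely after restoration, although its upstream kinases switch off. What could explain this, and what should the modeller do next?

I'll picture what Hog1 goes through in a real cell. Turgor falls, Pbs2 phosphorylates it within minutes, and glycerol accumulates. As turgor recovers, the kinase input fades and phosphatases remove the phosphates, chiefly Ptp2 and Ptp3 from tyrosine and Ptc1 from threonine. Switching off the kinase only stops new phosphorylation, so something else must erase the old.

In a model with separate reaction and state nodes, a phosphorylated state normally stays true until a consuming reaction acts on it. My modelled Hog1 is therefore phosphorylated after step 27, loses its kinase after step 50, and waits. If dephosphorylation is missing, or its enzyme defaults to false, it waits forever. The unstimulated run would look fine because there was never any phosphate to remove.

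Could synchronous updating be responsible? It can create artificial oscillations and delays, but a largely linear pathway should clear in about as many steps as it has nodes, and fixed points do not depend on the update scheme. The kinases have already switched off, so the reset signal has arrived. I also considered sparse negative feedback or crosstalk keeping the pathway driven, but either would need an active reaction still producing phosphorylated Hog1, which the inactive kinases argue against.

The likeliest explanation is thus a missing or inactive dephosphorylation reaction, a gap in the reconstruction rather than biological memory. I would inspect the Hog1 rule, add or enable the known phosphatases as constitutive activities, and let phosphorylation win while Pbs2 is active. I would then check every other modified state for a route back, marking any unidentified phosphatases as hypothetical. On rerunning, Hog1 should turn on after step 27 and off shortly after its kinases do. I would confirm that reset before interpreting the pheromone response at step 75, since a stuck Hog1 could falsely suppress mating through crosstalk.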